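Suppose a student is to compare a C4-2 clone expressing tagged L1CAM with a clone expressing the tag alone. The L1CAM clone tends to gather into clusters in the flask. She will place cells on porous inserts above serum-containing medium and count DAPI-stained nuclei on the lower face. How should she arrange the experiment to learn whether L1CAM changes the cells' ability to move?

Start from what produces a count. The number underneath is N × f, where N is the number seeded and f is the fraction that attaches, gets clear of its neighbours and crosses by time t. With equal seeding, the test-to-control ratio is

R(N, t) = f_test(N, t) / f_control(N, t).

The multiplier N cancels, but the influence of crowding and time on each line need not. For L1CAM-overexpressing C4-2 cells it does not: R is well below one in a dense, long assay and above one in a sparse, short assay. One value of R therefore cannot stand for motility.

It follows that she should measure R twice, with separate controls. In 24-well inserts with 8 µm pores, she uses 2 × 10⁵ cells for 16 hours and 2 × 10⁴ for an earlier, countable endpoint piloted in both clones.

Since f also includes attachment, a claim about individual movement requires something like single-cell tracking. She reports the shared direction if the ratios agree, and otherwise presents both as a condition-dependent effect.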